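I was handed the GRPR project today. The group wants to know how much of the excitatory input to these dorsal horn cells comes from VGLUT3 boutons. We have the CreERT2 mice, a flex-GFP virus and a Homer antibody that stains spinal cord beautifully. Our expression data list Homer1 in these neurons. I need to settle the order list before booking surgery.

I need Cre-dependent PSD95-tagRFP virus too. Many synapses on GRPR cells barely stain for Homer, even with bright neighbours and normal mRNA, so my denominator would be short and the fraction could shift either way. I'll co-inject it with GFP, induce with tamoxifen, and mark red puncta in doubly labelled dendrites with VGLUT3 hidden. Then I'll reveal VGLUT3 and divide contacted puncta by marked puncta. Since the tag could perturb or miss synapses, I'll check for glutamatergic partners and compare spine density with fill-only controls.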